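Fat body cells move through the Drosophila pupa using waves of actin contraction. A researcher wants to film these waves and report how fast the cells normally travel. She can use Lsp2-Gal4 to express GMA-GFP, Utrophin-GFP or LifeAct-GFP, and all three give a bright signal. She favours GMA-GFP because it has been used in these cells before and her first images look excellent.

**1. What would she get wrong by simply tracking those first movies?**

She would present an altered speed as the normal one. GMA-GFP perturbs migration, apparently slowing it, by an unknown mechanism. It does so without the dense, stable meshwork, thick bundles and internal circles that give away Utrophin-GFP, which also slows cells. Thus neither attractive images nor earlier use establishes that a reporter is harmless. Even a modest error matters when real knockdown effects can be about 15%.

**2. Which label should she choose, and how should she measure its effect?**

She should choose LifeAct-GFP. Although it causes defects elsewhere, it does not significantly change speed here.

To check it, she expresses nuclear mCherry under Lsp2-Gal4 with and without the reporter. She films about 20 pupae of each genotype by low-magnification widefield microscopy for three hours, from about 16 hours after puparium formation. Body region and frame interval must match. With 90-second frames, she can expect around 3 µm/min in the head and thorax and a little over 2 µm/min in the abdomen. Five-minute frames give lower values.

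Next she tracks nuclei automatically in Z projections, discards tracks shorter than 90 minutes, and corrects mistakes. Speed is path length over duration, averaged within each pupa. Bias equals (reporter speed / control speed) − 1, and its confidence interval treats pupae as replicates.

**3. When can she trust the result?**

She needs both an acceptably small bias and normal dynamics. Confocal frames of horizontally moving cells, taken every 30 seconds for 20 minutes, should show roughly two waves per cell that peak at the rear, and a changing meshwork covering only part of the cortex. A nonsignificant speed difference alone does not prove inertness. Expression level may contribute, so a new tissue, driver, insertion or fluorophore calls for another comparison.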